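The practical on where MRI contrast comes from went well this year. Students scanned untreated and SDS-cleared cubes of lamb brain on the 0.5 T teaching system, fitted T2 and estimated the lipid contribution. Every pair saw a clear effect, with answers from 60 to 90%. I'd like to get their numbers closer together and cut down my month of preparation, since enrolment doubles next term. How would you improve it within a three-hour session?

Switch from cubes to uniform slices, since uneven clearing and mixed grey and white matter probably cause most of the spread. Account for swelling too: cleared tissue can reach triple its volume, and that dilution inflates lipid estimates.

1. Cut 2 to 3 mm slices in a guide, then punch and measure matched white matter discs. Halving thickness cuts clearing time roughly fourfold.
2. Clear one stirred batch in 4% SDS at 37 °C, piloting a few discs to find when T2 plateaus.
3. Wash thoroughly before refrigerating in PBS with preservative, so you can prepare months ahead.
4. Have students remeasure, blot and stack discs in sealed tubes, because stray buffer inflates T2.
5. Give everyone one protocol and a template using R2 (1/T2), with two pairs per scanner slot.
6. Scan one shared sample shrunk back in 47.5% 2,2′-thiodiethanol, plus a blank, since the solvent alters relaxation. Some R2 may return, but pilot this in lamb. Neither state gives a pure lipid fraction.

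Have everyone fit one shared dataset while waiting, which shows whether the remaining scatter comes from analysis.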